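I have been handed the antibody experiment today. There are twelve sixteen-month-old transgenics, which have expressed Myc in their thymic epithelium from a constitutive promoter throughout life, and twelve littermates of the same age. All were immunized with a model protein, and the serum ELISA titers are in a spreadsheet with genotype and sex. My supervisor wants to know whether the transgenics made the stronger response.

Can I trust genotype as the grouping? It misleads when Myc is switched on in an already aged thymus, because only about a third of those mice regrow it, whatever the reporter shows. That design calls for tripling the cohort and sorting by calibrated ultrasound beforehand.

These animals have had Myc on all along, though. That prevents involution, so there was no regrowth step to fail and I have no reason to look for hidden nonresponders. I will compare log titers between genotypes, keep all twelve per group, account for sex, and report the fold difference with its confidence interval.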